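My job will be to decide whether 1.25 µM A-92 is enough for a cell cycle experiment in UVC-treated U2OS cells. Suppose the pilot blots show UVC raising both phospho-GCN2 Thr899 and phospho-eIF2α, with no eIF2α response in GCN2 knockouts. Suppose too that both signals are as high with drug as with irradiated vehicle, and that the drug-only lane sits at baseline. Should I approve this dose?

These bands arise when activated GCN2 phosphorylates itself and eIF2α. A-92 can block the eIF2α rise in irradiated U2OS cells while sparing Thr899, so a strong Thr899 band alone wouldn't make me reject a dose. That separation isn't seen in every lab, and I need to check our own pair of readouts.

Here the GCN2-dependent eIF2α rise is undiminished too, and the drug alone adds no signal that could mask inhibition. The straightforward reading holds. I would call 1.25 µM ineffective under these conditions and test higher doses.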